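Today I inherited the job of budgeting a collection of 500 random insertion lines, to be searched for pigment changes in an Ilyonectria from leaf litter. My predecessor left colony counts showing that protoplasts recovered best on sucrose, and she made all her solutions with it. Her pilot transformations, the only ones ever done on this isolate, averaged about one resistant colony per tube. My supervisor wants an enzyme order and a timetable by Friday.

Dividing 500 lines by one colony per tube gives 500 tubes, but I cannot trust that denominator yet. Sucrose was picked for regeneration, and a sugar that excels there can nearly fail during PEG treatment. For Ilyonectria, mannitol may raise the yield some thirtyfold, which would shrink this job to around twenty tubes. That expectation rests on very few isolates, so I need my own rate before ordering in bulk.

I will request supplies for 27 tubes first: mannitol, sorbitol and sucrose at 200 g/L, each with 20%, 40% and 60% PEG4000, in triplicate. Each sugar goes into both the Tris and calcium buffer and its PEG solution. Protoplast batch, DNA amount and plating medium stay fixed. Crossing the factors matters because the wrong PEG level can make every sugar look useless. My favourite is mannitol with 40% PEG, although it will need warming and watching for crystals.

The final budget will be 500 divided by the stable, PCR-confirmed transformants per tube in the best condition, plus a margin. Friday's timetable will be provisional.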